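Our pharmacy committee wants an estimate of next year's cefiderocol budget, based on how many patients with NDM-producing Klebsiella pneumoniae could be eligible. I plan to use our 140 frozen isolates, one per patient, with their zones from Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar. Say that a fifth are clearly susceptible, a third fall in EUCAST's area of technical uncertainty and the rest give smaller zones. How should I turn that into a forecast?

The usual approach is to retest the uncertain zones and count smaller ones as resistant, but that can put susceptibility about 30 percentage points below the commercial microdilution figure. With your materials, expect roughly three quarters of the smaller-zone isolates to test susceptible with the UMIC kit.

Retest both groups by iron-depleted broth microdilution, using the current EUCAST breakpoint (susceptible at ≤2 mg/L). Add the MIC-susceptible isolates to the clearly disc-susceptible ones and divide by 140. Multiply that fraction by next year's expected cases, and base the budget on the resulting number of potentially eligible patients.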